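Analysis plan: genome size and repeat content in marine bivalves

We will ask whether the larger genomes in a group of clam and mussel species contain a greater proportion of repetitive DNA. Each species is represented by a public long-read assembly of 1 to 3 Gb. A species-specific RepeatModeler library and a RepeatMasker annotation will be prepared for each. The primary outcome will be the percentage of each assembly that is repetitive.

A RepeatMasker total can look credible while omitting most of an assembly's tandem repeats. This is so in the long-read assembly of the slug Deroceras laeve, where satellites barely register and a dedicated search adds in excess of a quarter of all bases. Whether bivalves are affected to the same degree is uncertain, so we will measure the addition in each species and apply no fixed adjustment.

Interspersed repeats will be replaced with Ns in a copy of every assembly. Each copy will then be searched with standalone Tandem Repeats Finder (TRF), however low its reported satellite content. We will publish the parameters, including the maximum period, which caps the unit length reported.

Overlapping TRF calls will be merged to prevent repeated counting of an array. The outcome will be calculated as 100 times the length of the TRF and RepeatMasker union, divided by assembly length. Beside it we will tabulate RepeatMasker's coverage alone, with simple and low-complexity hits included, and the bases unique to TRF. The comparison with genome size will use the union.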